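Two residues in the yeast kinase Cdc5 grip a phosphate on the partner that anchors it to chromosomes. Mutating both cripples binding in a tube, yet substantial recruitment survives in cells, possibly because the surrounding cleft still holds on. Docking then looks partly dispensable.

Similarly, the drug LDN-193189 silences a signalling branch when the growth factor BMP drives it, but only weakens it when TGF-β does, possibly because a neighbouring receptor helps out. The branch can seem less important than it is. In both cases, a reputation earned in one test is mistaken for a guarantee in another.

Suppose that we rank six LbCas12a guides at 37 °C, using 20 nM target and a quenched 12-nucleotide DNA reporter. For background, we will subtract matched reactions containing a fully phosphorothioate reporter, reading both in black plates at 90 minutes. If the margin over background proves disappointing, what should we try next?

The subtraction treats something hindered as something stopped. A hindered process often continues slowly, and given enough catalyst or time, its product becomes substantial.

Phosphorothioate, like the mutation and the drug, earned its reputation elsewhere, and here it faces activated Cas12a. Any cutting raises the supposed background, so we would subtract real activity and perhaps blame weak guides or contamination. The obstacle now sits on the substrate, however, so the repair lies in the strand's chemistry, which neither analogy can choose for us.

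LbCas12a can cut reporters made entirely with phosphorothioate or 2′-O-methyl, so swapping one for the other is no sure cure. Of these two and locked nucleic acid (LNA), only LNA at every position protects completely. Partial substitution merely slows or redirects cutting. Laboratories report mixed results, so next run the present control, a fully LNA version and plain DNA at 200 nM, with and without target, for two hours. Adopt a control only if target leaves its signal unchanged within noise while plain DNA rises strongly.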